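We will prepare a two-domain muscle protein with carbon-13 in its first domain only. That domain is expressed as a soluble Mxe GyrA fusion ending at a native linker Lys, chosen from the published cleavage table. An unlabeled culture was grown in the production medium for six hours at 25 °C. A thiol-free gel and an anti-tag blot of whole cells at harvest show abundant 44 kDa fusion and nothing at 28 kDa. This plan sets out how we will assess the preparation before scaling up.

The empty position at 28 kDa is where free intein with its chitin-binding tag would run. Hydrolysis inside the cells would have left a band there, so this fusion is reaching harvest intact under our production conditions.

Table rankings mislead when a readily cleaved junction also breaks during growth. At 25–37 °C, Lys, Arg and Gln can forfeit close to half the fusion. That makes Gly, which usually survives and still responds to concentrated MESNA, a sensible first choice for an untested flexible linker. The effect depends on context and is inconsistent between laboratories, so each construct needs a check at harvest. Ours has passed, and we will keep Lys and the present growth temperature.

1. We will capture the fusion on chitin in thiol-free buffer and estimate the amount bound per liter of culture.
2. Cleavage will run for at least 12 hours at room temperature in 200 mM MESNA, strongly buffered with HEPES at pH 7.4.
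3. We will quantify the eluted fragment and examine the beads for uncleaved material. A mass 124 Da above the free acid will identify the thioester.
4. The partner domain's mass will be checked to verify that its N-terminal cysteine is exposed and unmodified.
5. A trial ligation will use both pieces at 1 mM, or as close as they stay soluble. Efficiency will be calculated as moles of product divided by starting moles of the limiting fragment.
6. The joined protein will be assayed alongside wild type, because ligation introduces a cysteine into the linker.
7. The labeled culture volume will be the amount of product required divided by the pilot's final yield per liter, with a margin for handling losses.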